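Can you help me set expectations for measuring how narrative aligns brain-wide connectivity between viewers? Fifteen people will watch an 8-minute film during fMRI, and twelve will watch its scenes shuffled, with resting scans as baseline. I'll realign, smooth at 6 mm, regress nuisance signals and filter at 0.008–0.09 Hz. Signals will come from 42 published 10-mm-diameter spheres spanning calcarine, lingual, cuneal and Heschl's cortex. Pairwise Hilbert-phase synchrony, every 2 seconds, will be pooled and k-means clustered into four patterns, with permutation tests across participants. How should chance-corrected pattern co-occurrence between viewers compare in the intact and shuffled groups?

Your measure responds to whether viewers enter the same phase-synchrony pattern at the same moment, so start with what drives these particular regions. Calcarine, lingual and cuneal cortex are visual areas, and Heschl's gyrus contains primary auditory cortex. They largely follow luminance, motion, cuts and sound over short timescales. Shuffling scenes preserves nearly all of that input, and scene-scale fluctuations pass readily through your filter, which retains periods of roughly 11–125 seconds.

That makes region selection a decisive problem. Sensitivity to an unfolding story is strongest in areas such as the precuneus, angular gyrus and medial prefrontal cortex, which your spheres omit. Narrative can modulate sensory cortex through attention and gaze, but that effect would have to compete with strong stimulus locking in both groups, and it is probably modest with fifteen and twelve viewers. Even if narrative had no effect at all, you would see above-chance co-occurrence during both films. Permutation correction won't remove it, because sensory alignment is real, and rest removes the sensory input along with the story.

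I'm also assuming that all shuffled viewers see the same order. If their orders differ, co-occurrence by scan time will collapse simply because they are seeing different things, creating a large apparent narrative effect. Realigning by scene would help only partly, since haemodynamic lag and filtering mix neighbouring scenes.

With a common shuffled order, expect similar chance-corrected co-occurrence in the intact and shuffled groups, both above rest, with at most a small intact advantage. That would describe shared audiovisual processing and would not show that narrative has no brain-wide effect. To test your question, extract signals from a whole-brain parcellation that includes default-mode, language and frontoparietal regions, then repeat the clustering. An intact advantage is most plausible in those networks, and your present 42 spheres would make a useful sensory control.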